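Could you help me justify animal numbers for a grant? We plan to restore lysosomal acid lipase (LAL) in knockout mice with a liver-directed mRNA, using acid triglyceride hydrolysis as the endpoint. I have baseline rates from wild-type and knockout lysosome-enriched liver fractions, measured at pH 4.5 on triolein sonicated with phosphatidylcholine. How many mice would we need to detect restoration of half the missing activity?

Repeat your baseline with negatively charged phospholipids before calculating numbers. Phosphatidylcholine alone activates LAL poorly while other acid lipases keep working, so knockouts can match wild type, leaving no gap to restore. Emulsify 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Take LAL activity as the vehicle rate minus the rate with 20 µM Lalistat 2. Set Δ to half the new genotype difference, then budget roughly 16(SD/Δ)² + 1 mice per group for 80% power, using the standard deviation between animals.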